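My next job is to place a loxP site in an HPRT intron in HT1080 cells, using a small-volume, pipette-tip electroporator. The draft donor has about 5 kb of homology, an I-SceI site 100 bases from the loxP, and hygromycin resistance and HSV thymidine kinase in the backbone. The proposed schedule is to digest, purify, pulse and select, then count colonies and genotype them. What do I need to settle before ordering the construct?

The digest matters most. It looks sensible because DNA ends encourage recombination. Yet for HPRT in electroporated HT1080 cells, a donor cut in advance gives only around a third of the resistant colonies that a circle gives alongside an I-SceI plasmid, and few if any are targeted. Changing the instrument gives me no reason to think I would escape that, so I will have the cells do the cutting.

Next, the site must move. Edits near the break are frequently lost, and even at 0.3 to 0.55 kb only a fifth to a third of targeted clones keep them. A gap of 100 bases is asking for trouble. Going out to 1.2 kb improves retention to about two thirds but lowers targeting. I will use 0.9 kb as a reasonable choice between 0.5 and 1.2 kb.

The reference mixture is 10 micrograms of circular donor with 12.6 to 13.3 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL. At the same concentrations, a 100 microliter tip takes 1.25 micrograms of donor and about 1.6 micrograms of nuclease plasmid. That scaling is unproven on this device, so I will count viable cells and resistant colonies from the first run before deciding how many tips to use.

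With roughly one targeted clone per thousand hygromycin-resistant colonies as my planning figure, I need many thousands. I will test candidates for both junctions by PCR, confirm that the original single-copy locus is gone, and sequence across the loxP.

Those clones will contain the whole plasmid between repeated homology. Ganciclovir will let me recover derivatives without the backbone, and I will genotype them afresh because only a minority of survivors will be both backbone-free and edited.

I will order the donor with the relocated site, prepare the I-SceI plasmid and cross the digest off the schedule.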